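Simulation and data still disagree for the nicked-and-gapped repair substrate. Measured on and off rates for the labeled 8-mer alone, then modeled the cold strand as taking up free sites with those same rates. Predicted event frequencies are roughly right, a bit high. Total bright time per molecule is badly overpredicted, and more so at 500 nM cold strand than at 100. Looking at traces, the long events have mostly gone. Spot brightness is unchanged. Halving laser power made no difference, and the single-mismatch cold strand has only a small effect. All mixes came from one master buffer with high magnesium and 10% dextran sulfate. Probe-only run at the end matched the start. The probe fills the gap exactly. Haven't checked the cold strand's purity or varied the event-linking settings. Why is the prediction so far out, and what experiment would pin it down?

My best bet is that the cold strand actively displaces bound probe, whereas my model only lets it take empty sites. Blocking alone would reduce event frequency and leave durations unchanged, but I get roughly the right frequency and lose the long events. Shortened events also escape detection more often, which could explain the slightly high frequency prediction. Even an exact fit may fray at its ends and offer a foothold, perhaps helped by the magnesium and dextran sulfate. The weak mismatch effect fits, while the brightness, laser and end-of-run controls argue against steady quenching, bleaching and drift. The mechanism is uncertain and shortening doesn't occur in every system, so I need to test it on this substrate.

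Two other possibilities need checking:

- Event linking may have merged quick rebindings in the probe-only data, inflating the lifetime I put into the model. I'll reanalyze with zero, one and two bridged frames, and pass simulated traces through the same pipeline. If the discrepancy goes, I need faster frames and less probe.
- A contaminant in the cold stock is less likely, since ordinary truncations would mainly weaken competition. An independently made, HPLC-purified batch would settle it.

The deciding experiment is a chase. I'll load the gaps with probe, then flush in probe-free buffer containing 0, 100, 250, 500 or 1,000 nM cold strand, with the mismatch at 500 nM as a control. I'll shuffle the order, keep the buffer identical and follow a few hundred molecules per condition, scoring first disappearance without linking. With free probe gone, simple blocking predicts identical survival curves, while displacement predicts faster loss as concentration rises. Blocking the immediate recapture of a just-released probe could look the same, but either would need a concentration-dependent off-rate in my model.

Dextran sulfate exchanges slowly, so I should time the flush using the falling background. If it isn't well below the bright lifetime, I'll do the titration at steady state with two probe concentrations fourfold apart. Displacement should give the same slope at both.

Then I'll try fitting k_off = k0 + k2 × [cold] and add a direct transition from probe-bound to cold-bound. That leaves the site blocked after displacement, and I should allow the reverse exchange too. The test is whether it predicts both frequency and total bright time at a concentration left out of the fit.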